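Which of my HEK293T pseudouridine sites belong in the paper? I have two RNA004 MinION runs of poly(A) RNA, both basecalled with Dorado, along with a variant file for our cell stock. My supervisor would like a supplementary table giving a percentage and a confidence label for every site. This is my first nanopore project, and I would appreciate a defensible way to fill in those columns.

Most people would first keep the sites that also show U-to-C errors in the alignment. That made sense for RNA002, but with RNA004 a fully modified position can show just a few percent mismatch, so you would throw away real sites. Adding C reads to the modified tally is also unsafe, because variants and mismapping produce them.

For the percentage column, mask your variants and require 20 or more reference-matching reads classified as modified or canonical. Work out the modified share of those reads. Then subtract the share falsely called at the same centred 9-mer in unmodified in vitro transcribed RNA, processed with the same model and thresholds. List sites that still reach 20%, highest first. Without that control, label the table provisional.

For the confidence column, write "high" only where independent evidence, such as HEK293T chemical mapping, supports a passing site. Agreement between your runs is not enough.

Published experience is mixed and your contexts may behave differently, so run matched modified and unmodified oligonucleotides for the sites you highlight.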